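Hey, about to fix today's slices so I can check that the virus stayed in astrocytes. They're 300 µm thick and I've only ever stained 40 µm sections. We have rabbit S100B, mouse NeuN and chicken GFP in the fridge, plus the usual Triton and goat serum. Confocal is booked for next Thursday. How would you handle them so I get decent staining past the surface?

I'd stain them free-floating, with more Triton and longer incubations. Allow six days.

1. Fix in 4% PFA overnight at 4°C, then wash in PBS.
2. Block for 4 hours at room temperature in 10% goat serum, 1% Triton.
3. Rock in GFP (1:1000), S100B and NeuN (both 1:500) for 72 hours at 4°C in 5% serum, 0.5% Triton, 0.02% azide.
4. Wash three times, an hour each.
5. Add cross-adsorbed goat secondaries (1:500) for 24 to 48 hours at 4°C, then repeat the washes.
6. Mount with a 300 µm spacer in glycerol-based medium by Wednesday.

Score GFP overlap only at depths where both markers stain well, since fading NeuN can hide neuronal expression. Keep a spare slice to resection at 40 µm if penetration disappoints.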